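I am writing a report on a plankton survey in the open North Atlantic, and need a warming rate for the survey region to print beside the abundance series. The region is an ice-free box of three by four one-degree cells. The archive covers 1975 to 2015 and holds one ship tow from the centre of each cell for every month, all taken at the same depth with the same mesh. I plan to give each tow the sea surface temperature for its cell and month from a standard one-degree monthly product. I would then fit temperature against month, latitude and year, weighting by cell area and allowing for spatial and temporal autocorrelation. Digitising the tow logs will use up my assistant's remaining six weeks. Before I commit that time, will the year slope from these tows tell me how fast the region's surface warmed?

The usual danger with ship records is that sampling moves over time. If later voyages went farther south, or sailed more often in summer, a fitted year slope could show warming that never happened. Your archive leaves no room for that, since every cell appears in every month of every year. Year is therefore unrelated to position and season, and area weighting handles the slightly smaller northern cells. With no ice, there are also no ice-covered months with temperatures filled in by convention.

Tow depth and mesh matter for the abundance series, but they cannot affect these temperatures, because the ships supply none of them. Each tow only tells you which cell and month to look up. Twelve cells over 41 years give 5,904 lookups, and those are exactly the 5,904 values that the product already holds for your box. Your regression would return the product's own regional trend, and digitising the logs would add no information to it.

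How well does that trend represent the sea? Measurement methods shifted over this period from mainly ships towards buoys and satellites, but standard products adjust for such changes, and the North Atlantic is comparatively well observed. Some product error will remain outside your fitted interval. Neighbouring cells and successive months are also far from independent, which your allowance for autocorrelation addresses. Finally, the North Atlantic varies over decades, so the slope describes these particular years and does not isolate the human contribution. That suits a figure printed beside abundances from the same years.

So yes, the slope would be a sound estimate of how fast the surface warmed, and I am confident of that to the extent that the product is accurate. You can also have the identical number in an afternoon. Download the twelve cells, fit the model you described, and print the rate with its interval, its dates and the product's name. Spend your assistant's six weeks on the logs only if the abundance series itself needs them.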